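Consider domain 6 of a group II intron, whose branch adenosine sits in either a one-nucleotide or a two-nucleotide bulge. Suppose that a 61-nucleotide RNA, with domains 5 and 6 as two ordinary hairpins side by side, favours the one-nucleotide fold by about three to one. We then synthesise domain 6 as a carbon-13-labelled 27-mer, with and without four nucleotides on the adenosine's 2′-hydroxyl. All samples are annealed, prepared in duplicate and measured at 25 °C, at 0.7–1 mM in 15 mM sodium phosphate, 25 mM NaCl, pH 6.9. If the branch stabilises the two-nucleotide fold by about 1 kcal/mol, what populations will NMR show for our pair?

I first need to know whether the three-to-one balance carries over to the 27-mer. Removing domain 5 could remove contacts favouring one fold, and about 0.65 kcal/mol would be enough to level the populations. But these are two ordinary hairpins in low salt without magnesium, so substantial tertiary contacts are unlikely. Any stacking at their junction should affect both bulge registers similarly. The unbranched 27-mer also provides its own baseline, so truncation would not be mistaken for branching.

Could annealing at nearly millimolar concentration give duplex dimers? It can, but roughly 50 mM sodium favours the hairpin for a short RNA, and a diluted sample would expose any appreciable dimer. I don't expect it to dominate.

That leaves the arithmetic. At 25 °C, RT is 0.59 kcal/mol, so 1 kcal/mol changes the equilibrium constant about 5.4-fold. The ratio of two-nucleotide to one-nucleotide fold moves from 0.33 to about 1.8.

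I therefore expect the unbranched RNA to show roughly 75% one-nucleotide and 25% two-nucleotide bulge, and the branched RNA roughly 35% and 65%. Branching reverses the preference, with both folds remaining visible as separate peaks if exchange is slow.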